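In many dishes of mouse fibroblasts, a viral protein called large T grips p53, a brake on cell division. Such cells are often treated as having no p53. Under severe, lasting DNA damage, however, they can activate its target genes and stop dividing, probably because some p53 gets free.

Parasitologists meet something similar in a Toxoplasma strain labelled non-replicating because it needs a uracil supplement. In immunodeficient mice it can multiply slowly and prove fatal, probably on scraps of the host's uracil. In both cases a reduced capacity is mistaken for a missing one, until circumstances make the remainder count.

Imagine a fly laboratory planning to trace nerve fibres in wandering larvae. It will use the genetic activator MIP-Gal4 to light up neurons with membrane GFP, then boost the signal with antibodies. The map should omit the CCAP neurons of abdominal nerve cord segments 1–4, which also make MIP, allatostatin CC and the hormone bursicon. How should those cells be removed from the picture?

Once again something must be held inactive, under conditions that magnify whatever slips through. The standard tool, Gal80, binds Gal4 and leaves it in the cell, much as large T leaves p53. Antibody staining, like the defenceless mouse, makes a small remnant conspicuous. Fibres from supposedly excluded cells could then be drawn as belonging to other neurons, adding false branches to the map.

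The line with the matching name is the poorer choice. CCAP-Gal80 leaves MIP-Gal4 partly active in these cells, probably because it makes too little inhibitor. Burs-Gal80 and Pburs-Gal80, built from the two bursicon genes, suppress it. The laboratory should start with Pburs, the narrower of the two, and expect the bursicon-free CCAP/MIP cells of segments 8–9 to stay lit. Before tracing, it should stain for CCAP and GFP together and confirm, at the final imaging settings, that the excluded cells show only CCAP.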